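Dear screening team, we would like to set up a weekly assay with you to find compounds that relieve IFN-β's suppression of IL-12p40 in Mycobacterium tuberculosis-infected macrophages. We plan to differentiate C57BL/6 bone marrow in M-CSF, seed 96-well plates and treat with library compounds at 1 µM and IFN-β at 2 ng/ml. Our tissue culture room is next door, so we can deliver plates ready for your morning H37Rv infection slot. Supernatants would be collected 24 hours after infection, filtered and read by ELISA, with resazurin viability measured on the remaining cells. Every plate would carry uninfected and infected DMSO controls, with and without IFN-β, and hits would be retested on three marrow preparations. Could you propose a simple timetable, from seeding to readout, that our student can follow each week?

Before fixing the days, I want to trace what the cells and their supernatant will encounter. DMSO can alter cytokine output, but 1 µM compound should need little solvent, and your controls share it. M-CSF favours macrophages that make IL-10, which could lower IL-12p40 before any interferon is added. However, IL-10 is part of the suppression you want to study, and the infected controls with and without IFN-β will show the available window on every plate.

The filter could adsorb some IL-12p40, although samples and controls pass through the same membrane, so a proportional loss should preserve the ranking. Live mycobacteria can reduce resazurin, but at ordinary infection doses their contribution after one day should be small beside that of the macrophages. The dye cannot disturb the ELISA because it goes on after collection.

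I also wonder about the handover. A long journey could cool the plates and let bicarbonate medium turn alkaline, but a walk from next door should do little. Interferon exposure time matters more, since prolonged pretreatment can change the response to infection, and a fixed morning dosing time takes care of that.

I am fairly confident you can go ahead as planned. Start marrow in M-CSF on Tuesday of the preceding week and feed it on Friday. On Monday, day six, harvest and seed the macrophages, then rest them overnight. On Tuesday, add compounds or DMSO at 08:00 and IFN-β at 09:00, then deliver the plates for infection at 09:30, with the inoculum added directly to the treated wells. Start the next marrow culture that afternoon. On Wednesday at 09:30, collect and filter the supernatants, add resazurin in fresh medium, and read viability within containment after a fixed interval of roughly two to four hours. Coat ELISA plates that evening and run them on Thursday. On Friday, analyse the results, feed the next culture and schedule hits for retesting on three marrow preparations.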